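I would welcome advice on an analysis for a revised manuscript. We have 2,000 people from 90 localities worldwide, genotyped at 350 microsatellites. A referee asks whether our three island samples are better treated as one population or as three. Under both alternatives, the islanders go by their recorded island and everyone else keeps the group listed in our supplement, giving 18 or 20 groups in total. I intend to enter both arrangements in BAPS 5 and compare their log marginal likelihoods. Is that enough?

Both of your alternatives fix the membership of all 2,000 people in advance, and that makes your plan sufficient. BAPS will evaluate each arrangement directly, without looking for any other.

A worldwide human microsatellite collection as large as yours does cause trouble when BAPS 5 has to find clusters of individuals itself. With a modest cap on their number, it stops at inferior solutions. The answer then is to cluster localities first, and to seed the individual run with that result or raise the cap until the locality score is matched. Your referee's question involves no search, so that work would add nothing.

Prepare two assignment files that differ only in the islanders' labels, and score them with the same genotypes and model. One evaluation of each will do. Subtract the log marginal likelihood of the pooled version from that of the split version to obtain the log Bayes factor, and quote it in your reply. If it is positive, say that the data favour three populations, and if it is negative, say that they favour one.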